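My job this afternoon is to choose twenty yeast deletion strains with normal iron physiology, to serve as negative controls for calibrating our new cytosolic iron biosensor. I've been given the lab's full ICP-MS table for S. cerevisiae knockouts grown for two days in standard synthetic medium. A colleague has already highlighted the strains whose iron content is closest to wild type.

Some highlighted strains could be iron-deficient, which would skew our baseline. In this medium, broken high-affinity uptake can show up solely as extra molybdenum, with Fe, Cu, Co, Mn and Zn unremarkable. I'll set aside high-Mo strains as possibly short of iron, perhaps through poor copper supply, though faulty mitochondria could also explain them. Low-Fe and low-Cu strains go too, since uptake mutants look like that elsewhere. The Mo evidence is slim, so I'll check our fet3Δ and ctr1Δ rows. Normal Mo guarantees nothing, so the final twenty must also show an uninduced iron regulon.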